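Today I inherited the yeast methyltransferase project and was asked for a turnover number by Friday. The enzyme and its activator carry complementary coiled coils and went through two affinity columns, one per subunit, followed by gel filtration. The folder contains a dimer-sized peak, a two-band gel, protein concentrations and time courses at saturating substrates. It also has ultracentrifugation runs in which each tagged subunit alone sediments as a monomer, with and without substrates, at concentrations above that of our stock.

Could anything else be sitting in that peak? If either chain paired stably with itself, homodimers could survive all three columns, and I would need their share before assigning the activity. But both chains stay monomeric in the ultracentrifuge, even when concentrated and given substrates, so that competition is absent.

I'll do the ordinary calculation, then. I will fit the initial slopes, subtract the blank and divide by the molar concentration of complex. On Friday I'll report that value, with its uncertainty, as the turnover of the tethered heterodimer.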